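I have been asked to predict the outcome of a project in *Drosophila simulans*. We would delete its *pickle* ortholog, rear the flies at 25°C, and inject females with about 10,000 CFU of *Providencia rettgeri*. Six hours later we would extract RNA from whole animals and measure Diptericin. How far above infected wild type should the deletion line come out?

What bothers me is that we would push the control hard and then ask the mutant to exceed it. An output with little room left to climb cannot show that a restraint has gone. Here the bacteria supply the push, and Diptericin may have no room. I could get no difference and mistakenly decide that Pickle has another job in this species.

In *D. melanogaster*, at this dose and time, Diptericins can miss Pickle loss entirely, probably because they are fully induced, while *Attacin D* shows it. Labs disagree even there, so for *simulans* I have only a suspicion and no effect size.

I will add *Attacin D* as my leading candidate and run a weaker challenge alongside. If a ceiling is responsible, a Diptericin difference should emerge at the lower dose. Pickle represses transcription driven by Relish alone, so Toll input can also conceal its loss, and that input varies with the stimulus. I will therefore test candidates with this bacterium in *Relish*-deficient and *spätzle*-deficient *simulans*, keeping those whose induction disappears in the former and persists in the latter.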